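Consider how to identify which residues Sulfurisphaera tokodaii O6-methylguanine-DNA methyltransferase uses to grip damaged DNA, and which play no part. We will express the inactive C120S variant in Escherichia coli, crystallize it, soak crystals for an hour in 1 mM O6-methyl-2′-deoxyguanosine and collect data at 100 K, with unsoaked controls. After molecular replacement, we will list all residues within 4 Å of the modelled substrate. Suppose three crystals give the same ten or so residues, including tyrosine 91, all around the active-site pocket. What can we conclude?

These enzymes grip duplex DNA through a helix-turn-helix motif in the minor groove and contacts with backbone phosphates, while an arginine helps flip the damaged base into a pocket. A free nucleoside samples only that pocket. Might its base sit differently without the strand? Probably only slightly, because the tight pocket constrains it. The missing phosphates and neighbouring nucleotides matter far more, since residues that grip them have nothing to contact here.

We can conclude that these ten or so residues, including Tyr91, reproducibly line the lesion-binding site. We cannot conclude that unlisted residues play no part. Mapping the full grip requires a structure with damaged duplex DNA, supported by binding measurements on mutants.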